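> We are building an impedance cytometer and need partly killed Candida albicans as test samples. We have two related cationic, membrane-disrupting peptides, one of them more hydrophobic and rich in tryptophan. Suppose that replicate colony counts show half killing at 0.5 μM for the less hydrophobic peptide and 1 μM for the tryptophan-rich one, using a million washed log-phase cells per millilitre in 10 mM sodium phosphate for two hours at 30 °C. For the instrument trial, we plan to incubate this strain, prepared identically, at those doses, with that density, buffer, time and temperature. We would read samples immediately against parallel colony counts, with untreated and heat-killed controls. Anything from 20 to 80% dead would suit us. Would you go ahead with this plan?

My first reaction is to wonder about the tryptophan-rich peptide needing the higher dose, since you might expect it to be the stronger one. It could be sticking to plastic, associating with itself or getting held in the cell wall. But whichever applies, that loss is already included in your measured 1 μM. You aren't predicting potency from hydrophobicity, so the ranking doesn't matter.

Let's take the cells through the trial, then. They're washed, so little medium comes along to bind peptide. They meet the same amount of peptide per cell, at the same ionic strength, for the same time and temperature. Those are the things that usually move the killing curve for cationic peptides, and you've held them all fixed. The curve could be steep, but you're aiming at a replicated midpoint with thirty percentage points to spare on either side.

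At two hours the tube holds survivors, damaged cells and leftover peptide. Killing could continue while samples wait, but you're reading immediately and plating in parallel. Leaked ions could alter the background conductivity, except that a million yeast occupy only about a twenty-thousandth of each millilitre. Even complete leakage would add something like tens of micromolar salt to 10 mM buffer, so I'd drop that too.

What about clumping? It could lower colony counts without killing, and I can't exclude some. Still, nothing you've described points to it, the suspension is fairly dilute, and substantial clumping should appear as fewer, larger events than in your untreated sample. That doesn't justify another preliminary experiment.

Then the cells reach the electrodes. One that cannot form a colony may not yet look electrically dead, and a peptide-killed cell may differ from a heated one. With membrane-disrupting peptides I'd expect a detectable change, though, and how closely it tracks viability is exactly what your trial measures. The colony counts tell you independently what you fed the instrument.

So I'd go ahead unchanged, at 0.5 and 1 μM respectively. I'm quite confident both samples will land within your window.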